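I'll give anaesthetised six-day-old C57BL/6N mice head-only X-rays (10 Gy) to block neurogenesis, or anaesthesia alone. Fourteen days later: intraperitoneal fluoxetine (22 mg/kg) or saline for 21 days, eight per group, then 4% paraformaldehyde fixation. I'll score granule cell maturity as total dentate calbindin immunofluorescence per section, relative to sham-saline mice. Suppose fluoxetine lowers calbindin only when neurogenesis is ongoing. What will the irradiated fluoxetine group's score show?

The crucial detail is irradiation on postnatal day 6. Most mouse dentate granule cells are born after birth, with production peaking around the end of the first week. Giving 10 Gy then removes precursors that are still building the granule cell layer. At fixation, around day 41, irradiated mice will have a markedly smaller dentate gyrus, with perhaps half the normal granule cells or fewer as a rough estimate.

That matters because total calbindin fluorescence per section depends on cell number as well as expression per cell. Might irradiation also alter calbindin in the surviving neurons? It could, although five weeks allows acute effects to subside. Even with perfectly normal expression in every survivor, the missing cells would lower the total substantially, and the sham-saline reference does not share that loss.

The irradiated fluoxetine group will therefore score well below sham-saline, even though, on your assumption, fluoxetine has done nothing to its calbindin. It should score about the same as irradiated saline mice, and could be as low as the sham fluoxetine group or lower. Read only against sham-saline, this would wrongly suggest that fluoxetine reduces maturity without neurogenesis.

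Compare each fluoxetine group with its own saline control and test the irradiation-by-drug interaction, preferably on a proportional scale because the baselines differ. You should see a drop in sham mice and no further drop in irradiated mice. Measure calbindin intensity per granule cell, or the fraction of Prox1-positive cells expressing it, to separate maturity from cell number, and confirm the block with doublecortin.

If your aim is to remove ongoing neurogenesis from a normally built dentate gyrus, irradiate adults instead, at about eight weeks, and allow recovery before starting fluoxetine.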